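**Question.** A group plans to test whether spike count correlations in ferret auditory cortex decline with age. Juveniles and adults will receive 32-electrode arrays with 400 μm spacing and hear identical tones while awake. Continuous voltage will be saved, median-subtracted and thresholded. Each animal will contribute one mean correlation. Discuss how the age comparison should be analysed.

**Model answer.** Treating electrode pairs as independent replicates would be the standard objection, but using one value per animal avoids it. Each value, however, measures covariation among channels with a common physical environment. Wherever environmental fluctuations can be mistaken for events, channels acquire simultaneous false counts, and their correlation partly measures their exposure.

Here the exposure is background voltage, which could vary with head size or grounding. Correlations would be biased upward at either age. Greater contamination in juveniles would mimic a developmental decline, while greater contamination in adults could conceal one.

Limited macaque evidence indicates that background can generate many joint crossings at this spacing, despite median subtraction and normal waveforms. Whether it does in ferrets needs checking. In every animal, compare the fraction of crossings coinciding within ±0.5 ms with the other channel's rate multiplied by 1 ms.

Given a broad excess, whiten all recordings across channels before thresholding. For each, locate events beyond 3σ with preliminary ZCA whitening, exclude them from the covariance, and rebuild the matrix. Apply it to the complete median-subtracted voltage and detect negative crossings, initially at 6σ. Once coincidences are near chance, compare the animal means between ages at matched firing rates.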